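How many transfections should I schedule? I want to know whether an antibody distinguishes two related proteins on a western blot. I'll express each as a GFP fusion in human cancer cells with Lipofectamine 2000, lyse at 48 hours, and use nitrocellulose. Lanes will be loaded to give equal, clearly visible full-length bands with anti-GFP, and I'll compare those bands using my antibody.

Best answer: You are harvesting soon after a disturbance, and cells' reactions to handling can reduce their output. In chick retina, even a cut corner can start a wave that suppresses light responses, probably through minor injury. Lipofection, for its part, can trigger caspase-dependent apoptosis, which is why a caspase inhibitor helps when live, expressing cells are the goal.

To mislead you, though, that loss would have to affect your comparison. Your lanes contain equal amounts of full-length fusion protein, however many cells died making it. Transfect as usual, without inhibitor. Schedule one transfection per construct with an untransfected control, and one independent repeat to confirm the pattern.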